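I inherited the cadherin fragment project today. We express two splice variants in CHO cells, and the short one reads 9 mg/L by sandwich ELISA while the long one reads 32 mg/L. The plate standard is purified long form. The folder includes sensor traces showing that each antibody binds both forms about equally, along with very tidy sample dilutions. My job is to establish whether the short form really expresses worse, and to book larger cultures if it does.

What I lack is a known amount of short form put through the complete sandwich. Those traces test each antibody alone, whereas my detector meets protein that is already held. Capture might disturb a distant epitope, or glycans might limit access. The mechanism is uncertain, but a detection difference could cover this whole gap. A constant factor would leave the dilutions just as tidy.

So my first job is to purify a little of each form from our CHO process and measure A280, using each one's extinction coefficient. I will dilute both in spent medium on one plate, fit four-parameter logistic curves and check parallelism. Then I can calculate r as the short form's apparent concentration on the long-form curve divided by its known concentration.

Each form gets its own standard unless r is within our tolerance of one. The old result becomes 9/r mg/L only if r stays steady across dilutions. I will also check spike recovery at five levels over several days.

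If purification stalls, I can compare stained gel bands by densitometry. Larger cultures can wait until the gap survives.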